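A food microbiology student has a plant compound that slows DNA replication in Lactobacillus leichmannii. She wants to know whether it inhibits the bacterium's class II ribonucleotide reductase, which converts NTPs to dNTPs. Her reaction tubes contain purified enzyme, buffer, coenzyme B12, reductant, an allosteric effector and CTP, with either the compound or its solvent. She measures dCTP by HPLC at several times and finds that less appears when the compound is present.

**1. When can a low dNTP reading falsely suggest reductase inhibition, and could that happen here?**

The difficulty arises in cell extracts. A cellular pool reflects both production and use, so a drug that slows replication while sparing the reductase can make dNTPs accumulate. Readings may nevertheless look low because dead cells have lost their contents, or because rising NTPs have reduced the dNTP/NTP ratio.

This student is using purified enzyme. Her tubes contain no cells that could die and no replication to consume the product, and she sets the substrate concentration herself. Slower dCTP formation can be read as lower enzyme activity.

**2. How should she calculate the inhibition?**

She should use a standard initial-rate analysis. First, she converts peak areas to concentrations with dCTP standards. Second, she subtracts the matching enzyme-free blank. Third, she plots concentration against time and fits the early, linear portion for each tube. Fourth, using reactions with equal enzyme, substrate and solvent concentrations, she calculates:

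Percent inhibition = 100 × (1 − rate with compound ÷ rate with solvent).

Finally, she repeats the measurement in independent reactions over a range of compound concentrations and fits a dose-response curve. Dividing by summed NTPs would add nothing, because there is no variable cell recovery to correct.

**3. What may she conclude?**

A reproducible, dose-dependent drop in rate shows that the compound inhibits the reductase reaction under her assay conditions. That answers her question, and she can report it directly, together with the substrate and effector concentrations.

Whether this explains the slow replication in living bacteria is a separate matter. Cellular pool results are mixed across systems, so she should check before extending the claim. She could do that by measuring all four dNTPs and all four NTPs per intact cell in treated and untreated cultures.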